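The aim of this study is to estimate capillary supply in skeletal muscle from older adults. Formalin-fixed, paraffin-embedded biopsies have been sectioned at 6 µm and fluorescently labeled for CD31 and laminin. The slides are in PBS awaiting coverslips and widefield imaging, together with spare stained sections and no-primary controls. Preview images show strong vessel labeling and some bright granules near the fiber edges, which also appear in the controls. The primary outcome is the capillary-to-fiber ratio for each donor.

We will quench the granules, which are probably lipofuscin, with copper sulfate after staining in the conventional way. That order becomes a problem in blocks several millimeters thick that are to be solvent-cleared, where it suppresses specific signal and copper should precede the antibodies. Our specimens are 6 µm sections, so we expect only modest loss and will use the slides already stained.

1. We will begin with spare sections, because laboratories have had mixed results with copper and its effect may depend on the fluorophore. Adjacent sections will receive copper or buffer alone, with no-primary controls in both conditions.
2. After a brief water rinse, treated slides will sit in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, shielded from light at room temperature. We will try ten minutes and extend the time only if the granules remain bright.
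3. Slides will be rinsed in water, washed in PBS, and coverslipped in aqueous antifade medium.
4. Using identical illumination and exposure, we will measure background and background-subtracted labeling as separate quantities in each channel. A contrast ratio alone could conceal weakened staining.
5. We will adopt the shortest treatment that brings granules below the detection threshold while leaving small capillaries and fiber outlines distinct. All study slides will then receive that treatment.
6. An analyst blind to donor details will sample transversely cut fields systematically, exclude folds and tears, and count capillaries and fibers under fixed rules. The same rules will be run on the no-primary slides to check for false detections.
7. For each donor, we will divide total capillaries by total fibers. We will report the mean across donors with its 95% confidence interval, along with the quenching conditions used.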